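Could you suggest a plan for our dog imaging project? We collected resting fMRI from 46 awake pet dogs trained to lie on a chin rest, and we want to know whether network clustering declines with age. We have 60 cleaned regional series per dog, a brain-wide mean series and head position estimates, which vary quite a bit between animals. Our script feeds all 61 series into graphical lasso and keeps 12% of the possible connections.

Regress the brain-wide mean g out of every region first: fit x = a + b·g + e, then run graphical lasso on the 60 residuals. Entering g as another series is unlikely to weaken motion's influence on clustering. Graphical lasso stays motion-sensitive at about 5–25% density and becomes largely insensitive only above that, so your 12% graphs are exposed. This advice rests on limited human evidence, so compare correlations between clustering and mean framewise displacement with and without the regression. Report both versions, since the regression can distort age differences.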